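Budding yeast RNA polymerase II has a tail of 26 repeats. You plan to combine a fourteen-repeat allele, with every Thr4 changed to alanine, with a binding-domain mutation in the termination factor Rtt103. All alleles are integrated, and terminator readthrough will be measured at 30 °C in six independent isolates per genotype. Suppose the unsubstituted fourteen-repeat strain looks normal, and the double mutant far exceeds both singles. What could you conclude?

Model answer. A stray mutation in one clone is an unlikely explanation, given six independent isolates.

More troubling is that one allele carries two changes, of which only one enters the interpretation. A change that does nothing alone can still remove the reserve that lets cells tolerate other defects. Its control then looks normal, while combinations built on it fail badly.

Here the uncounted change is the loss of twelve repeats. It could exaggerate the combined readthrough, placing Thr4 and Rtt103 in separate pathways when they share one. Such a reversal occurs with fission yeast Spt5, although for this polymerase it is only a suspicion.

You can therefore conclude only that the mutations synergize on a short tail. The strain is a triple mutant, and shortening can turn epistasis into synergy despite a normal control. Synthesize the substitution in all 26 repeats, integrate it at the endogenous locus, and compare all eight combinations of length, Thr4 and Rtt103 genotype. If the native-length double mutant resembles the stronger single, favour a shared pathway. If synergy persists, separate contributions become more plausible, though two partial defects in one pathway remain possible.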